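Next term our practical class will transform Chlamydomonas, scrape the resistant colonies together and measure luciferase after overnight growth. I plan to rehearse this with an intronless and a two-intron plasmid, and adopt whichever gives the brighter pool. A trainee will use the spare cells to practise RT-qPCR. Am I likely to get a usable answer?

Mixing untested clones can bury a signal in background if few of them produce it. That is probably why RT-qPCR sometimes misses construct differences in Chlamydomonas pools. Labs differ on this, and your trainee can check by comparing the two readouts.

To mislead you, though, the flattened mRNA ratio would have to enter your decision. You are choosing on the brightness of unscreened pools, silent clones included, which is exactly what the class will measure. Expect a usable answer, probably favouring the introns.

Pool as planned, without screening clones. Subtract the parent's luminescence, divide by chlorophyll fluorescence, and adopt the brighter plasmid even if the mRNA looks unchanged.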